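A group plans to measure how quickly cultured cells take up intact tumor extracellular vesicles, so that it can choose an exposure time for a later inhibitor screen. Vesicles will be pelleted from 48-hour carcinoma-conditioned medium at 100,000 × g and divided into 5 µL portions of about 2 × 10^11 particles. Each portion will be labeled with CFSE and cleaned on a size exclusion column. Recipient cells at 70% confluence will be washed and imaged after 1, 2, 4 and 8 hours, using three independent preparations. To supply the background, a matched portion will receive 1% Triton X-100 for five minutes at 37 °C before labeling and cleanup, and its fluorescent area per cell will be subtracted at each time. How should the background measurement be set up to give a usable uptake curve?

What must be true for this subtraction to work? The Triton portion must lose its vesicles while retaining the other sources of fluorescence. If vesicles survive, I would subtract real uptake and could still get a smooth, plausible curve.

Isn't 1% Triton plenty? It usually is, but solubilization depends on the ratio of detergent to lipid, and this sample is very concentrated. At about 5 µL, 1% supplies 50 µg, which divided by 625 g/mol is 80 nmol. A 100 nm vesicle has two leaflets of roughly 31,000 nm² each, and 62,000 divided by 0.6 nm² per lipid is about 10^5 lipids. Multiplying by 2 × 10^11 particles gives 2 × 10^16 lipids, and dividing by 6 × 10^23 gives 33 nmol. The ratio is thus 80/33, or about 2.4.

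Would that dissolve them in five minutes? It might, and 37 °C helps, but it is marginal for membranes rich in cholesterol and sphingomyelin. My estimate depends on size and purity, so incomplete lysis is a risk rather than a finding.

Would the column rescue the control? It should remove most free dye and, with a suitable resin, most detergent. Surviving vesicles, however, would elute exactly where the sample is collected.

Could I simply add more Triton? That would favor lysis, but it would raise the risk of carryover harming the cells, and released proteins or membrane fragments could still take up label. I would still be subtracting something uncharacterized.

What background avoids relying on lysis? Unconditioned medium taken through the same spin, labeling and column captures residual dye, medium-derived particles and autofluorescence. It misses protein aggregates shed by the carcinoma cells, so detergent still has a use as a check on what carries the signal.

I would subtract that mock preparation at each time, matched by processed volume. As one precaution, I would treat a diluted aliquot with 1% Triton and confirm by particle counting, against untreated and detergent-only samples, that the particles disappear before attributing the signal to vesicles. I expect a rising curve over a low background. I am fairly confident this is the safer baseline, though unsure how many vesicles would survive the original treatment.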